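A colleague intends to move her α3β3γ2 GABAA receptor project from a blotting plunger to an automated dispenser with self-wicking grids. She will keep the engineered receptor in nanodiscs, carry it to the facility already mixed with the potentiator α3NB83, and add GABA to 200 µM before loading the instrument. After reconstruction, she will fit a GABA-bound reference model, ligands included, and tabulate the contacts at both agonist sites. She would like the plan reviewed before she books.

A quick fit of that reference could produce a contact table for a GABA molecule that her map does not show. Receptor that meets α3NB83 before GABA has one closed pocket lacking agonist density, on the β subunit contacted by the nanobody. The backbone there still resembles the GABA-bound reference, so a good fit would give no warning. She should expect this with the dispenser too, as her mixture is made before it reaches the instrument.

The essential revision is to carry the components separately. She should equilibrate the receptor in 200 µM GABA and follow with 5 to 7 µM α3NB83. This sequence retains the nanobody and gives GABA density at both sites.

She should also delete the reference ligands before fitting, pick a threshold at which one site shows strong agonist density, and judge the second at that threshold. A blank site could still hold GABA at low occupancy, so it should be described as lacking visible density.

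I recommend booking the session with the mixing reversed, and restoring each ligand only if its own density warrants it.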